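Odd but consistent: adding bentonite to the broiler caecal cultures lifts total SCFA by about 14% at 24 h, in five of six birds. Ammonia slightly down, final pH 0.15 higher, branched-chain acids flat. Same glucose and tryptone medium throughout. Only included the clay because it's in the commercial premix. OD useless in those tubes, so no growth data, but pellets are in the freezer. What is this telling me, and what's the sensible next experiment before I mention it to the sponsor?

My best bet is that the clay is buffering the cultures. More acid at a higher pH fits that, and glucose cultures often acidify enough to inhibit themselves. Bentonite also binds ammonium, which could explain the lower ammonia, while flat branched-chain acids suggest little change in protein fermentation.

The clay may also help simply as a fine particle. Inert particles can modestly raise SCFA even with plenty of glucose, perhaps by providing attachment sites, though this doesn't hold everywhere and needs checking in your caecal cultures. The other candidates are better growth on released minerals, and a measurement effect, since swelling clay takes up water and can concentrate acids in the supernatant. The latter matters mainly at high loadings.

I'd work through it in this order:

1. Add a known SCFA and ammonium mix to sterile medium with and without clay, incubate for 24 hours and process as usual. This shows whether the clay alone shifts either reading. Titrate both media with acid to compare buffering too.

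2. Measure lactate and residual glucose in any saved supernatants. More glucose used suggests relief of inhibition, whereas less lactate with equal glucose use suggests more complete conversion to SCFA.

3. Run the main experiment with and without clay, in your usual medium and with an extra 50 to 100 mM MES, all starting at pH 6.5. Use six fresh birds in duplicate, sample at 0, 6, 12 and 24 hours, and analyse paired differences by bird. If extra buffer raises SCFA and removes the clay's advantage, buffering is your explanation.

4. If the advantage survives at matched pH, compare clay with washed silica and with medium that has been soaked with clay and then filtered. These point to a surface effect or a change in medium chemistry, respectively. Use fine and coarse silica at a few masses, including your clay dose. A lift that grows with mass and fineness at the same pH suggests the benefit isn't specific to bentonite.

Keep the pellets for 16S qPCR, using a soil kit and a cell spike to check recovery, because bentonite binds DNA strongly.

After the buffer experiment, I'd tell the sponsor it is a preliminary in vitro finding, giving the confidence interval and how your dose compares with feed inclusion. A buffering benefit may disappear in the bird, where acids are continually absorbed.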